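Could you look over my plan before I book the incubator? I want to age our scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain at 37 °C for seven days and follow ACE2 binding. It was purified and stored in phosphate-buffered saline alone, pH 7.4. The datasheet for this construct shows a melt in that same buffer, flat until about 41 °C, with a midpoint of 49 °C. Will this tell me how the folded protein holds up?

A hasty verdict that 37 °C is too warm for this domain would slow your experiment needlessly. That worry applies when a melting temperature measured without detergent is borrowed for a formulation containing it. In 0.75% CHAPS, this trimer's midpoint appears to sit roughly 12 °C lower, which calls for a hold near 25 °C.

Your protein has only been in saline buffer, and the curve matches both your construct and your formulation. Your setting is 12 °C under the midpoint and below the onset, so go ahead.

1. Put reference aliquots at −70 °C and the rest at 37 °C.
2. Withdraw tubes on days 0, 1, 3 and 7.
3. Assay each beside a reference and report the percentage of ACE2 binding retained.

Expect only around one percent to be unfolded at the start, so a gradual decline can reasonably be read as ageing. Should you ever add detergent, run a new melt, since reported effects are mixed and the midpoint could move up or down.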